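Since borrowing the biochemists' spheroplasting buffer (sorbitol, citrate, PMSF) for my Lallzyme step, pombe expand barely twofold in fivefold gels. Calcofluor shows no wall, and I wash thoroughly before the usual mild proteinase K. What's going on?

My best bet is that the PMSF is leaving the cell interior underdigested. Lallzyme has weak protease activity that appears to supply part of the homogenization when proteinase K is mild. Block it and the wall still comes off, but uncut protein holds the cells back. Washing can't make up that missed digestion. Direct inhibition of proteinase K is less likely, since PMSF hydrolyses in water and you wash thoroughly.

PMSF also irreversibly inhibits the cells' own vacuolar serine proteases, which might have been softening them. A residual shell is possible too, since calcofluor doesn't report all wall components.

To check, split one fixed batch four ways:

1. Use your old buffer to confirm that the enzymes still work.
2. Make their buffer without PMSF. If only the old buffer works, check pH and sorbitol concentration.
3. Use their complete buffer as the comparison. Failure here but not in the second sample implicates PMSF.
4. Use their complete buffer, then stronger proteinase K, such as 8 U/mL overnight at 37°C. Rescue points to leftover protein.

Fluorescent Griffonia lectin IB4, which binds pombe galactomannan, can help distinguish a residual shell from an underdigested interior. Compare cell widths, expecting five times that of your fixed, unexpanded cells.

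For real samples, return to your old buffer without PMSF, since stronger digestion costs signal. To protect a fluorescent protein, skip detergent before wall digestion and add 0.05% fresh glutathione during gelation to scavenge radicals.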